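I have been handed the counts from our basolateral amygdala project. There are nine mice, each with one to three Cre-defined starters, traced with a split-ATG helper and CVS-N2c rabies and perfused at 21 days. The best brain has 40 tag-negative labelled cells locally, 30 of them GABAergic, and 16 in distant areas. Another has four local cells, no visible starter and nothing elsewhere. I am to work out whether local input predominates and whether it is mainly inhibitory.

First I need to know how many local cells would light up with no starter at all. Split-ATG helpers can still leak enough TVA to admit tracer, apparently without enough tag to stain or glycoprotein to spread. Good pseudotyping doesn't address that. Such cells could make up much of counts this small, and I can't borrow another lab's figure.

So I'll request several no-Cre mice with our batches, doses, coordinates and sampling. They must also wait 21 days, because labelling accumulates. I'll count their local cells (B), confirm that distant areas are empty, and compare their spatial spread with that in the experimental brains.

With L as local cells excluding starters and D as distant cells, my estimate will be (mean L − mean B)/mean D. I'll bootstrap animals in both groups for an approximate interval, avoiding logs because corrected counts may be zero or negative.

Next comes the harsher test, (L − Bmax)/D for each brain, using the highest control count. If Bmax were 20, my best brain would drop from 2.5 to 1.25. Any brain with L at or below Bmax stays in, described as locally indistinguishable from background.

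For inhibition, I'll charge all background to the GABAergic count, C, using (C − Bmax)/(L − Bmax) wherever L exceeds Bmax. That same hypothetical 20 would turn 75% into 10/20, which is no longer a majority.

The four-cell brain is probably just background. I shouldn't assume its starter died, since visible damage with this strain typically comes after about a month.

I'll report raw, control and corrected values and claim only what survives. Subtraction won't tell me which cells are connected, a few controls give no strict ceiling, and tracing captures a small, possibly biased share of inputs. If I can't get controls, I'll call the raw ratio an upper estimate of the transsynaptic labelling ratio and won't claim local dominance.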